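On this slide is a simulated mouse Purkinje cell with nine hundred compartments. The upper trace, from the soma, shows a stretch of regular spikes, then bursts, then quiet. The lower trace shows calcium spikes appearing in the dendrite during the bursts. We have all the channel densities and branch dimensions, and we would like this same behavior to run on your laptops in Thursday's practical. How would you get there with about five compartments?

Spend one of those compartments on distance. Between the soma and three lumped dendritic cylinders, place an active stalk with dendritic membrane, beginning with a length of 400 µm and a diameter of 3 µm.

Why? Lumping alone pulls the calcium spike generator toward the soma. Regular firing lasts only while potassium current holds that generator back, and at close range somatic activity probably defeats it at once. Your cell skips straight to bursts, and hanging more membrane on it is unlikely to cure that. Do not memorize the symptom, though. Shorten a cortical pyramidal cell and the bursts may be what disappears.

Now vary the stalk until you see all three phases. At each setting, scale dendritic capacitance, calcium shell depth and all channel and transporter densities by old dendritic area over new. If bursts begin immediately, lengthen it. If they never come, you could be too long or too short, so explore both. My dimensions are hand-tuned starting values. Your axial resistivity changes the answer, and these two traces are how you judge it.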